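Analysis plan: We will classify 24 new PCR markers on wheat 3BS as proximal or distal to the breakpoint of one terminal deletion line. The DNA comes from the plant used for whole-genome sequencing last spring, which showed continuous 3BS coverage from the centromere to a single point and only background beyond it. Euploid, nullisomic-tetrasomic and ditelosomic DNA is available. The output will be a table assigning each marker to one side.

Scoring from a single line misleads when that line carries an unseen distal fragment, as wheat 4AL-13 does. For stocks characterized only by banding, a proximal call therefore also requires presence in lines with more distal breaks, with content and order inferred across the panel. Here, sequencing of the same plant already shows one uninterrupted segment and nothing retained beyond it. The boundary does not depend on a published fraction length either. This line is sufficient.

We will first confirm that each marker amplifies from euploid DNA and fails in the controls lacking 3B or its short arm. Primers that amplify an indistinguishable product from another chromosome will be redesigned.

Each validated marker will then be run on the deletion line, with an internal amplification control and a water blank. A product of the expected size will be scored as proximal. Absence with a successful internal control will be scored as distal. Failed or faint reactions will be repeated, and the resulting calls will go directly into the final table.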